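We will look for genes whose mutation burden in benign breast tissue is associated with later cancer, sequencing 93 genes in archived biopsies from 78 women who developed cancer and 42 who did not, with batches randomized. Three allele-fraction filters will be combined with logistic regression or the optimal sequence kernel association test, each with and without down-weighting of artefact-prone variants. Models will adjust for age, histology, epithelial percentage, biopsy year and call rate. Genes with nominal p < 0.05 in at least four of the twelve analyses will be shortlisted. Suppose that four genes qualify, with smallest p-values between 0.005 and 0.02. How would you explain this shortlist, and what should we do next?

Let's first ask what we would get if no gene mattered. Each analysis of 93 genes should give about 4.7 nominal hits, or somewhat fewer if sparse mutations make the tests conservative. Requiring four of twelve sounds like protection, and with independent analyses it would pass only about 0.2 genes by chance. But ours reuse the same women and largely the same variants. A chance excess of mutations in cases will survive changes of filter and weighting, and one test alone supplies six closely related analyses. We could therefore easily shortlist roughly two to five null genes.

Do the p-values rescue any? A Bonferroni threshold for 93 genes is about 0.0005, before allowing for twelve analyses. Our best value is ten times larger, and it was selected as a minimum.

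The likeliest explanation is chance, repeated across correlated analyses. We should report that no gene shows a convincing association, while recognizing that 120 women cannot exclude modest effects. Next, we should permute case status within suitable covariate strata, or simulate it from the covariate-only model, and rerun all twelve analyses and the shortlisting rule thousands of times. That gives us the chance of four or more qualifiers and corrected gene-level p-values. Unless something stands out, these genes remain exploratory and need one prespecified test in an independent cohort before any functional work.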